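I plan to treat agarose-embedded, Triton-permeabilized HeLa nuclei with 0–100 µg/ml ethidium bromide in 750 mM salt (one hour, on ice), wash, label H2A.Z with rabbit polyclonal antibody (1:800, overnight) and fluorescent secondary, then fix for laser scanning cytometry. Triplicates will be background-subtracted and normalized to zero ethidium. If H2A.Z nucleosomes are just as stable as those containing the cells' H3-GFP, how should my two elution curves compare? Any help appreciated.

I am picturing what each curve measures. Ethidium intercalation changes DNA twist and, helped by 750 mM salt, releases histones, which then wash out. GFP reports the remaining tagged H3 directly, while the antibody reports the remaining H2A.Z. Normalizing each to zero ethidium removes their different brightnesses, so equal retention should give equal fractions.

Could nonspecific antibody binding imitate a resistant population? Stripped nuclei might expose new surfaces, and secondary-only subtraction would miss primary antibody sticking to them. However, a plateau of, say, 30% would require off-target signal approaching a third of the starting stain. With a reasonably specific antibody at 1:800 and thorough washing, I would expect a small floor at most, rather than a displaced transition. I would pursue this with H2A.Z-depleted cells only if a substantial plateau appeared.

I also have to remember that H2A.Z sits in a dimer with H2B, whereas H3 belongs to the central tetramer. Dimers can leave first, and this salt concentration already loosens them. Earlier loss of H2A.Z would therefore show weaker retention of that histone without proving that the whole nucleosome had fallen apart sooner. Normalization also hides anything lost to salt alone, so I would compare the zero-ethidium sample with a low-salt one. Neither point changes the prediction if H2A.Z really is held as firmly as H3.

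On that assumption, I expect the two normalized curves to overlap approximately, starting at 100% and falling over the same ethidium range, with similar half-elution concentrations and similar final levels. A reproducible leftward shift of H2A.Z would indicate easier release, while a rightward shift or a substantially higher, antibody-specific plateau would indicate a more resistant population.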